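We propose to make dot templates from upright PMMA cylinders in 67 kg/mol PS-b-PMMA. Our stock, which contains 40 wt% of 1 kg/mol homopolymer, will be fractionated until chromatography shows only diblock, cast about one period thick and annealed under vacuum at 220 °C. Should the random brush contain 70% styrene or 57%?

Review: A standard surface rule is being considered for a stock rich in small molecules, which can overturn such rules. Very short chains probably migrate to the substrate and favor arrangements that give them access to it. In heavily blended thick films, cylinders lie flat on a 70% brush, and that would ruin a dot template.

For this to happen, however, the short chains must be in the film during annealing. Your fractionation removes them before casting, so the brush meets only diblock, and the established values apply. Use 70% styrene, which stands PMMA cylinders upright, whereas 57% is the choice for lamellae. Cast and anneal as proposed.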